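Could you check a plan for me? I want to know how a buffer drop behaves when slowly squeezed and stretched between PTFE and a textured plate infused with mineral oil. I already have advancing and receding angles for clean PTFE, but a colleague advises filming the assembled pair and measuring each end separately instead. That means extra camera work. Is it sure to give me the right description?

Yes, it will show what each end does, though whether it predicts better than clean-surface angles is untested. Without it, you could underestimate the solid's angle range. With glycerol–water, silicone oil and silanized glass, oil crosses the bridge without lubricating the glass. The range there widens, the advancing and receding plateaus vanish, and the infused end does most of the sliding. PTFE and mineral oil may differ, so follow your colleague's advice. Record angle and contact radius against gap at both ends with oil present, and use those values.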